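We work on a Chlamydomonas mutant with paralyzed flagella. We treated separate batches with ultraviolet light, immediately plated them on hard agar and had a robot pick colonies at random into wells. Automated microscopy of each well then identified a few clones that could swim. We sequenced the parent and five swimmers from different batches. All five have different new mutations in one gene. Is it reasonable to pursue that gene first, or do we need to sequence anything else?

Yes, pursue that gene first.

Extra controls matter when the isolation procedure also rewards improvement in normal cells. If you had collected cells from a front after days of migration, a recurrent gene might just make any strain travel faster. You would then need to sequence wild type collected in the same way.

Your colonies were picked at random and only afterward inspected. Swimming never helped a lineage get into a well, so there was no race to enrich general speed mutations on top of suppressors. Putting wild type through your robot would tell you little about this hit.

Proceed in the ordinary way. Subtract parental variants, include large deletions, and confirm the five alleles in the reads. Because ultraviolet light leaves many passengers, check that the gene's length and each clone's mutation load do not readily explain five hits. Then backcross and see whether swimming follows the candidate allele among progeny carrying the original defect. Finally, recreate an allele in the paralyzed parent. If it swims, you can call the mutation a suppressor.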